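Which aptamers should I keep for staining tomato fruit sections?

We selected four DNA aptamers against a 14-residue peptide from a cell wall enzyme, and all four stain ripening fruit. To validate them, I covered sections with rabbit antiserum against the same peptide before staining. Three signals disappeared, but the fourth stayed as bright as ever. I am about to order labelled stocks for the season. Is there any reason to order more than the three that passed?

Yes, the fourth may be good too. Fourteen residues can hold two epitopes, and your rabbit may have responded to just one, leaving the other free however much serum you apply.

See whether the aptamer binds peptide that the antibodies are already holding. Load protein A beads with your antiserum and wash. Give half 3 µM peptide for an hour and half buffer, then wash three times. Add 1 µM aptamer for an hour, running a blocked aptamer separately. Wash three times, elute in 0.15 M NaOH, neutralise with equimolar HCl, and quantify replicates by real-time PCR against standards. Divide copies with peptide by copies without. Enrichment of the fourth aptamer alone supports a second epitope.

Then stain fruit with 250 nM aptamer premixed with a 50-fold molar excess of recombinant enzyme. Its signal should fade while an unrelated aptamer's holds. Finally, blot an aptamer pull-down from fruit homogenate for the enzyme.

Order it if everything agrees. Failure with working controls points towards another molecule. Only knockout fruit would test convincingly for additional targets.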